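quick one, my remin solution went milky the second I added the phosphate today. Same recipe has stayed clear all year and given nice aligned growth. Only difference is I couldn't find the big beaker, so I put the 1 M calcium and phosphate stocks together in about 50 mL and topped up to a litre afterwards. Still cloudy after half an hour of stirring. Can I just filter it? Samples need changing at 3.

No, make it fresh. In 50 mL the calcium and phosphate were each twenty times their final concentration, so calcium phosphate crashed out, and stirring won't bring it back. Filtering would leave you with unknown, lower concentrations and possibly seed crystals. Your recipe and stocks are very likely fine.

Remaking it should take about 15 minutes:

- Use a clean vessel, such as a litre bottle. If you must reuse the cloudy one, rinse it with dilute HCl and then plenty of deionized water, stir bar included.
- Start with about 900 mL of water plus your usual buffer and salts, and mix in the calcium.
- Add the phosphate slowly with good stirring, followed by any fluoride.
- Adjust the pH as usual, adding dilute base dropwise, and top up to a litre.

If there's nothing big enough, make only what you need today, or dilute the two stocks separately to half the final volume each and combine equal portions.

Before using it, leave it ten minutes and check against a dark background with a torch. Should it cloud even when mixed dilute, check the pH meter and stock labels. If you're running late, leave the samples in their current solution and note the time, as an extra hour matters far less than a seeded batch.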